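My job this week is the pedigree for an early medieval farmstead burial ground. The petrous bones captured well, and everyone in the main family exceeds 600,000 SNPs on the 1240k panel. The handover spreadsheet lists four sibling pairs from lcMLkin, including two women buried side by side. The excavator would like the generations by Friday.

High SNP counts don't guarantee those labels, because lcMLkin can place a mother and daughter inside its sibling cluster. I'll check all first-degree pairs now, without waiting for the tree to break. After separate GLIMPSE imputations, ancIBD segments over 12 cM should cover almost the entire autosomal genome for parent and child, against roughly three quarters for siblings. Smoothed mismatch profiles should sit at 75% of the unrelated baseline for parent and child, but also reach 50% and 100% over long tracts for siblings. Matching answers override the spreadsheet, and anything else stays unresolved.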